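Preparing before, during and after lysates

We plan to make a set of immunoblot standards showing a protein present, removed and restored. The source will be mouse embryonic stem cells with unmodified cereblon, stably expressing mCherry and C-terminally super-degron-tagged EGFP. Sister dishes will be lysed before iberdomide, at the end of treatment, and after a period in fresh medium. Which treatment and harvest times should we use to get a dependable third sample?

1. Plan on about 10 nM iberdomide. This choice matters most. It is tempting to offset weak mouse cereblon with 0.1 or 1 μM, but after either is removed, EGFP increases at 3 h and decreases again at 6 h. The "restored" standard would then capture a passing peak or a second trough. At 10 nM, depletion is almost as quick and recovery lasts.

2. For a line's first preparation, seed vehicle, 10 nM and 1 μM dishes for each of four harvests, plus a pretreatment dish. Lysis consumes the culture, so every time point needs its own.

3. Treat for 6 h with equal solvent concentrations. The signal's half-life is roughly 20–40 minutes, so this allows ample time for depletion.

4. Wash all dishes with the same volumes and timing, so that dose is the only difference. Do not count on another wash at 2 h to rescue a high dose. It appears not to, although the evidence is only informal.

5. Lyse at 0, 3, 6 and 24 h after washing. A blot ending at 3 h would make the high dose look safely reversible.

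6. Load equal protein and quantify EGFP and mCherry separately within the detector's linear range. A ratio alone conceals which band changed.

7. Compare each sample with its vehicle partner. As a guide from fluorescence, expect 10 nM to leave 10–15% and to allow a return to about 70% by 3 h, with a similar level at 24 h. A restored band fainter than the original is normal.

8. Repeat this check if the target, tag position, drug or cereblon changes, since the pattern has not been established under those conditions.

9. When the low-dose band holds through 6 and 24 h, prepare the full batch at 10 nM, harvest the third sample at 24 h, and label it "partially restored."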